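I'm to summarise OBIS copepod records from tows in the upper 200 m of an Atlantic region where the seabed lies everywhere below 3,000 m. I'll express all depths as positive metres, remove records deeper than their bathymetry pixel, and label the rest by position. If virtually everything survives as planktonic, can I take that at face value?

A reversed sign could let everything pass, but I'm putting all depths on one convention.

This looks like the kind of hard threshold that rejects valid observations lying close to it. In shelf compilations it can remove about half of the records with depths and leave few benthic ones, while a coarse contour check removes around 0.3%. Reports are mixed, so with shelf data I'd measure the two separately.

The probable cause, however, needs samples near enough to the bottom for small errors to carry them through it. Mine have at least 2,800 m of clearance, far beyond any ordinary grid mismatch. Nearly complete survival is what I should expect. I'll apply the usual filter, note the number removed, and treat the survivors as water-column records.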